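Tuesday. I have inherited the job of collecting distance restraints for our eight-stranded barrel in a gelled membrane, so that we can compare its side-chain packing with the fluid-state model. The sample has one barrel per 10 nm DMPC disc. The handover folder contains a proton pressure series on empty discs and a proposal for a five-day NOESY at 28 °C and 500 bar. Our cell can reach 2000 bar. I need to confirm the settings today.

I should raise the NOESY pressure, provisionally to 1200 bar. Empty discs gel near 180 bar at this temperature, but a barrel can add 600–650 bar, much like warming by 10 °C. With a midpoint around 800 bar, the proposed run would probably give me another fluid-state structure.

That offset comes from one system, so I'll first track my loaded sample's acyl-chain intensity every 100 bar, allowing 15 minutes per step, and settle well beyond its inflection. I'll describe only the outer lipids as gelled, since simulations leave the innermost two shells disordered.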